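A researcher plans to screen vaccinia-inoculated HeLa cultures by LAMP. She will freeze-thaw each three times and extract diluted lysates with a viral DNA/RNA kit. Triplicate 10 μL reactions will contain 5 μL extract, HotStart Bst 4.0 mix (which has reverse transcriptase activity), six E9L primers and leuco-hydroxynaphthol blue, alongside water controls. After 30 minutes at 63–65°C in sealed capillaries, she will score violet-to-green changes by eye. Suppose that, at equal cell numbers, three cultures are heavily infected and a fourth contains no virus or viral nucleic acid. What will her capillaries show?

All three replicates from each infected culture should turn green, while the uninfected culture and water controls should stay violet.

Heavily infected cells supply abundant E9L template, enough to amplify well within 30 minutes. The resulting pyrophosphate binds magnesium and changes the dye's colour.

The extracts also contain HeLa DNA and RNA, and the mix can copy RNA, so could host material turn a capillary green? That would require several primers to match closely spaced sites in the correct order and orientation, which is very unlikely in human sequences. The hot-start enzyme and short incubation further limit stray priming, so host nucleic acid should leave the fourth culture negative.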